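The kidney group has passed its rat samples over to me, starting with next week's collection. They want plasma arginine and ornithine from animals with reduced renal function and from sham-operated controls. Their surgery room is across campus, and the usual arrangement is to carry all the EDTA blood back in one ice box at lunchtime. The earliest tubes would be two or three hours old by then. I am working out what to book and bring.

I should take a portable centrifuge and separate each sample as soon as it is drawn. I'll quick-freeze the plasma there, write down the interval, and carry it back on dry ice for storage at −80°C. The analyst will need to deproteinize promptly after thawing, since plasma can contain arginase.

My concern comes from mice, whose blood can give arginine below 20 µM and ornithine above 150 µM after a couple of hours on ice. Arginase is the likely explanation, and chilling and tidy technique are no guarantee against it. That evidence is preliminary and doesn't establish that rats lose arginine as fast, so I won't assume those numbers apply.

If the group wants to keep the ice box routine, I'll first divide draws from several kidney and sham animals, separating one portion immediately and the other after three hours. I'll agree only if the shift in both groups is small compared with the effect they hope to detect. Either way, I'll check each rat for depleted arginine with a matching rise in ornithine before calculating means.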